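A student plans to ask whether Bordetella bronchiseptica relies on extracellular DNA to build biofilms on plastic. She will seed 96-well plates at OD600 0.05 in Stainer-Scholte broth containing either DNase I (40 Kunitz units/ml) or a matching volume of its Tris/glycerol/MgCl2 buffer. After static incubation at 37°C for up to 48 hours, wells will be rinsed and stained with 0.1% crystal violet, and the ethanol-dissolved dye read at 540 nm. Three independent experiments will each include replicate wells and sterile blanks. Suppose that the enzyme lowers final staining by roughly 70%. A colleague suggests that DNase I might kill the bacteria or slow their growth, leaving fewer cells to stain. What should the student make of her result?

I'll follow the cells from the inoculum to the dye reading. They multiply, some attach, the rest are rinsed away, and whatever remains binds crystal violet. Fewer cells overall could therefore lower the signal, but I see little reason for DNase I to cause that. It is a protein of about 31 kDa that cannot cross an intact bacterial envelope to reach the chromosome, and these bacteria feed on the broth's amino acids without needing extracellular DNA. The glycerol and magnesium are matched in the control. Explaining a 70% loss would take a substantial growth defect, which I think unlikely. The missing cells are much more probably in the discarded liquid.

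I also wonder about the dye, since crystal violet binds DNA itself. Digestion will remove some stainable material, but DNA would have to hold most of the dye to explain this drop alone, which is improbable in a layer of densely packed, strongly staining cells.

I would take the result as good evidence that extracellular DNA contributes substantially to biofilm formation on plastic, reporting it as 70% less stained biomass. Viable counts from whole, resuspended parallel wells would answer the colleague cheaply, and I expect similar totals with and without enzyme.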